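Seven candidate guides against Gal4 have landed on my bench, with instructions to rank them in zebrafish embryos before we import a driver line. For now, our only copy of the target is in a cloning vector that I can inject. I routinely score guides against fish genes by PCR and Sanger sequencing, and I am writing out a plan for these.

The big change is that my template must come from nuclei. Cutting and repair happen mainly there, while cytoplasmic vector probably stays unedited. If a fraction f of the amplifiable vector is nuclear, total lysate shows only f times the nuclear editing. Good guides could read as failures. Test-tube digestion won't rescue me, because it predicts embryo activity poorly.

1. I will put 10 pg of vector into the one-cell cytoplasm, then about 3 fmol of ribonucleoprotein into the yolk. That is twice the genomic dose, delivered separately to prevent cutting in the needle.
2. At 24 hours, I will dechorionate 20 embryos per guide and wash them three times in 1 mL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Everything stays ice-cold until lysis, with spins at 4°C.
3. I will homogenize with a micropestle in 20 µL of that buffer, spin at 10,000 × g for 8 minutes, and keep the supernatant aside.
4. I will resuspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. The pellet goes through this once more.
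5. I will make the nuclei up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. They get 2–3 hours at 55°C with occasional mixing, then 10 minutes at 95°C.
6. I will amplify about 600 bp with backbone primers, using 3 µL per 30 µL PCR, and sequence. I prefer TIDE because ICE can miss rare indels.

This rests on little evidence, so my control is a cloned endogenous site with a trusted guide. I expect somewhat less editing on the vector than on the chromosome. If only the chromosome is edited, I will suspect cytoplasmic carryover or too little ribonucleoprotein. I will report relative activities at equal doses, lowering the dose if everything saturates.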